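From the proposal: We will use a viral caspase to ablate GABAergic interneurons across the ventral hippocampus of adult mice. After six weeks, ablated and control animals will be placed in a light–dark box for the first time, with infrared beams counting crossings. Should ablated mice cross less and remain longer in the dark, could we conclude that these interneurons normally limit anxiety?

Reviewer's comment: The design infers an emotion from inactivity after a long-term loss of inhibition. Unopposed excitation can develop into epilepsy, and both a seizure and the depressed state after it can keep an animal in one place.

The interneurons here restrain pyramidal cells in a structure well known for seizures. The beams would give the same reading for a mouse hiding in the dark and one recovering there, so anxiety could be overstated and the cells assigned a function they lack.

My concern comes from the extended amygdala. Chronic ablation of GABAergic neurons in the central amygdala or bed nucleus of the stria terminalis can leave mice epileptic within one to two months, probably by disinhibition, and novelty appears to elicit the attacks. That timing and trigger may not carry over to the hippocampus, but they warrant a check.

Please record EEG with synchronized video in both groups, at home for several days and throughout transfer and testing, with an infrared camera for the dark side. Compare the results with and without ictal and postictal time, noting that skull electrodes can miss deep events. Until then, describe fewer crossings as an effect of ablation, with seizures named as a possible cause.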